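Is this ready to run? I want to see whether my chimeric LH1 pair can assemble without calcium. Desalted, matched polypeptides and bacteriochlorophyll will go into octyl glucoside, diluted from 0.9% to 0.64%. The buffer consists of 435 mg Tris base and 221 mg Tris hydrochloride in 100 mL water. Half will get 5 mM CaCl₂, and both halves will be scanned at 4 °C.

With a single buffer used throughout, I check whether anything in it is concentrated enough to interfere, because small effects accumulate at large excess. For fragile engineered LH1, the known concern is ionic strength. Around 0.06 M can wipe out calcium-free assembly, for unexplained reasons, and make calcium seem indispensable.

That takes a load of ions which your mixture lacks. The polypeptides are desalted, there is no NaCl, and the Tris base is uncharged. You are at about 0.015 M, already in the range where this test belongs.

Run it as written, comparing LH1 with free pigment in each half. If both assemble, report the fold difference. If the calcium-free half doesn't, report none detected under those conditions.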